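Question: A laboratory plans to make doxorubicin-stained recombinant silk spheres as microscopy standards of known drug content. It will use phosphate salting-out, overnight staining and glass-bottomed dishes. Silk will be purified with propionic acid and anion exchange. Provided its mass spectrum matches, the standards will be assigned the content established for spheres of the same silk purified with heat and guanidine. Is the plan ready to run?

Model answer: The plan transfers a property of an assembled object between processes, on the strength of a test of its ingredient. Chains of identical mass can pack differently after different handling, probably because they start out differently folded. Drug content depends on the resulting particle, so these standards may hold more than their label says, making unknowns read too low.

The plan therefore needs changing. Preliminary evidence indicates that acid-purified silk, without guanidine, can yield spheres with twice the negative zeta potential and about 1.7 times the doxorubicin. Checking the dissolved protein's charge would mislead, as it is less negative.

The laboratory should measure the new spheres' zeta potential in 10 mM NaCl, and stain 1 mg overnight in 1 ml of 25 µg/ml drug. It should then assign their content from the drug lost from the supernatant, divided by sphere mass.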